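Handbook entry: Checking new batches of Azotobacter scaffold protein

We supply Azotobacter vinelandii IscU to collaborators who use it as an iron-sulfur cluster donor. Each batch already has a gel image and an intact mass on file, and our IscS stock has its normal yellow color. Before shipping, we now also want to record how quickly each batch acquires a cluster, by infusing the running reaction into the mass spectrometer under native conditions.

Most people would reach for ammonium acetate, but it inhibits IscS, and a sluggish sulfur supply can make good and poor batches look alike. Yellow color shows only that the cofactor is present.

1. Exchange both proteins into deoxygenated 200 mM ammonium formate, pH 8.0, because it sprays and supports assembly. Stay below 2 ppm oxygen to protect the clusters.
2. Deplete every batch of zinc equally, since zinc blocks iron binding.
3. Mix 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, then add 0.2 µM IscS. Extra enzyme produces obscuring sulfur adducts.
4. Follow absorbance at 456 nm anaerobically, both in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Divide the initial formate slope by the Tris slope, because formate also inhibits and the penalty may vary between species.
5. Infuse a fresh reaction immediately, note the dead time and follow the cluster-bound fraction for 25–30 minutes. Compare it with the optical curve to check that it reflects solution behavior.
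6. Label rates as batch comparisons in formate, since they are not physiological values.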